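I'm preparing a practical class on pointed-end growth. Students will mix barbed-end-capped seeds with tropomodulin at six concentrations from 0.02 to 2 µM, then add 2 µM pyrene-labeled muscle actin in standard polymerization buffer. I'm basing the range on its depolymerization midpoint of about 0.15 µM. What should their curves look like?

You're borrowing a midpoint from disassembly to predict assembly, which holds only if the inhibitor is about equally potent against both. Some small pointed-end cappers aren't: they block addition at a hundredth or less of the dose needed to slow loss, so a borrowed range can be saturating throughout.

Your protein, however, is tropomodulin, which does both half-maximally at around 0.1 to 0.2 µM in these assays. The borrowing is sound, and your range covers about tenfold on either side.

Expect slight inhibition at 0.02 µM, half the maximal effect near 0.15 µM, and something close to a plateau at 2 µM. Keep the six concentrations, and have students divide each initial slope by the slope without tropomodulin before fitting the midpoint and maximal inhibition.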